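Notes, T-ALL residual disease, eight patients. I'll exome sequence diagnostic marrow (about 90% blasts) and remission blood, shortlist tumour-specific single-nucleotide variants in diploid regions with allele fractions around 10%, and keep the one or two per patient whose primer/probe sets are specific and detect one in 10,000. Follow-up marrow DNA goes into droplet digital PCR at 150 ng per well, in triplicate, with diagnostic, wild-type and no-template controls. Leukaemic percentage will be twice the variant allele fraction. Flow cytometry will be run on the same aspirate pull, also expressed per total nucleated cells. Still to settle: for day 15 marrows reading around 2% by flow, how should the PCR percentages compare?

I first need to know whether these variants represent all the leukaemic cells. With 90% blasts, a heterozygous diploid variant carried by every blast should have an allele fraction near 45%. A fraction of 10% means that 20% of marrow cells carry it, or only about 22% of blasts. The shortlist therefore selects subclonal markers, and doubling their allele fraction counts only that subclone.

How much does that matter at day 15? If the subclone responds like the remaining leukaemia, a marrow with 2% blasts contains about 0.44% marked cells, giving an allele fraction of 0.22%. To match flow, the subclone would have to make up nearly all the surviving disease. That could happen occasionally, but a sensitive subclone could equally disappear while other blasts persist.

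Could limited DNA blur the difference? Three 150 ng wells hold roughly 135,000 copies of the locus, including about 300 mutant copies. Even allowing for unread droplets, counting error is far too small to hide it. Using the same pull and denominator also means that blood dilution affects both methods alike.

So I expect PCR to read around 0.4–0.5%, four to five times below flow, with variation between patients as subclones respond differently. I would change the shortlist to diploid variants near 40–50% at diagnosis, preferably at least two per patient. Rescaling the existing markers to their diagnostic fractions would work only if each subclone's share stayed constant during treatment.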